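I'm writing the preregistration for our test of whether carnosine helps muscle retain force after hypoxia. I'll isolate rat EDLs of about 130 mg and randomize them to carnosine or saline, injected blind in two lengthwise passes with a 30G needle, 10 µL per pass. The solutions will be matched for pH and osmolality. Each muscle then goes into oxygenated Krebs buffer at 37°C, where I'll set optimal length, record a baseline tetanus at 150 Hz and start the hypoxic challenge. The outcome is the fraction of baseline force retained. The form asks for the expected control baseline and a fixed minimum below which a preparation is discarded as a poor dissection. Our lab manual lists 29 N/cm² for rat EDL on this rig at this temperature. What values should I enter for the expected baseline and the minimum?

The manual's 29 N/cm² comes from the same rig and temperature, so I am not worried about those differing. What I doubt is that it describes muscles treated like yours. You are making two needle tracks along the muscle and adding 20 µL, about 15 percent of its volume, before recording any force. Damaged fibers and swelling could lower the baseline after a perfect dissection, and retained fluid would lower it further on paper if you calculate area from wet mass. Matching pH and osmolality removes two chemical differences between arms, but leaves that injury in both.

You might hope to get the force back by resting the muscle longer, but that only helps for a while. A 130 mg EDL has a radius of roughly a millimeter, and at 37°C oxygen is unlikely to reach its center adequately, even in well-gassed Krebs. While the muscle recovers from handling, its core is probably running down. I would expect force to level off or peak early and then fall, so your baseline depends on when you measure it. We also don't know whether the manual's muscles were this large.

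A cutoff derived from 29 could therefore reject many properly dissected preparations. Randomization and blinding protect the comparison, but they won't give you those animals back. Nor does expressing force as a fraction of baseline help, since the exclusion happens first. And because carnosine is already present at baseline, a cutoff near the middle of the distribution could select different muscles in each arm. I am fairly sure your controls will fall below 29, but I cannot reason my way to how far.

So don't enter either number yet. Run about six pilot muscles of this size through the exact saline injection procedure, recording baseline at a fixed time after excision that you will also use in the study. Enter their mean as the expected baseline, and set the minimum well below their ordinary scatter, around three standard deviations under that mean. Then register both as fixed values before you randomize the first experimental muscle.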